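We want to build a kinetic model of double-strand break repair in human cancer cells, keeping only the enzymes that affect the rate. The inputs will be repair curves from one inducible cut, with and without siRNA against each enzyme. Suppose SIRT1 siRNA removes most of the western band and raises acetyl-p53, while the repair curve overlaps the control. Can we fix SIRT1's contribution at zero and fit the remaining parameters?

Start with what produces each number.

1. The western reports T, the amount of SIRT1 averaged over whole cells. Acetyl-p53 is likewise a bulk reading of its activity.
2. Any direct contribution to repair depends on B(t), the amount at the break at time t. Write the repair rate as r(t) = r0 + f(B(t)), with f(0) = 0. Dropping SIRT1 asserts that f is zero at normal occupancy.
3. Overlapping curves tell you that f(B_knockdown) is about equal to f(B_control). This gives the result you want if B_knockdown is zero throughout. Otherwise, it also fits a needed enzyme that is still present in sufficient quantity.
4. A small T does not establish a zero B. At an engineered break in a human breast cancer line, strong bulk knockdown can leave substantial SIRT1 chromatin immunoprecipitation (ChIP) signal, with recruitment only reduced or delayed. The argument for dropping the term fails here.
5. You therefore need to measure B(t). Sample both siRNA groups before induction and, as a starting schedule, 0, 4, 16, 24 and 48 hours after a 4-hour nuclease pulse. Crosslink at room temperature in 0.5 mM disuccinimidyl glutarate for 30 minutes and then 1% formaldehyde for 10 minutes. Sonicate, blot an aliquot, and use the rest for ChIP of SIRT1 and its histone substrate mark, H4K16ac.
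6. With efficient qPCR primers near the cut, calculate percent input as 100 × 2^(adjusted input Ct − ChIP Ct), adjusting the input for the fraction saved. Recruitment is the rise above uninduced cells. Align both ChIP curves with repair.

Clear recruitment in controls and none at any time after knockdown would justify a zero term, within the sensitivity of the repair assay. Persistent recruitment leaves the term undetermined, and the first thing to try then is a knockout or degron with the same measurements.

Your proposed inputs contain no reading of B. Keep SIRT1 in the model as an unresolved term, and collect the ChIP time course before pruning it.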